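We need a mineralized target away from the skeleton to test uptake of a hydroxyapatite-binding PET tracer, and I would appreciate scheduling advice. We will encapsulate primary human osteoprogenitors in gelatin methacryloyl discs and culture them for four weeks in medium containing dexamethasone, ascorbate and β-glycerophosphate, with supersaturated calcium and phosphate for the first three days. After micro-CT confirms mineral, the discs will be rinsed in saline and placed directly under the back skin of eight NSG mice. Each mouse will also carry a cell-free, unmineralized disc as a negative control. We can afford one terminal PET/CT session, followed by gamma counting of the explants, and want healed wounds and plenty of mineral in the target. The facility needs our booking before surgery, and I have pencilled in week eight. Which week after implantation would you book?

Your discs will already contain mineral on the day of surgery, confirmed by micro-CT, so you do not need time in the mouse to create the target. You need the incision to heal and enough vessels to develop around the disc to deliver tracer. Mouse skin generally closes within two weeks, and by three the acute inflammation that could cause nonspecific uptake should have largely settled. The control disc will help reveal what remains. Rejection of the human cells is a small concern in NSG mice, and a brief saline rinse should remove little deposited mineral.

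What would another five weeks do to that mineral? It formed with dexamethasone, ascorbate, added phosphate and an initial supersaturated bath, all of which end at implantation. Under the skin there is no neighbouring bone and little loading, and the cells may survive poorly while awaiting a blood supply. Continued deposition is possible, but you cannot count on it. Tissue fluid does not readily dissolve mature hydroxyapatite, although rapidly precipitated calcium phosphate can be poorly crystalline and more soluble. Meanwhile, gelatin methacryloyl is degradable by proteases, and NSG mice retain macrophages that can reach exposed deposits, acidify their surroundings and engulf them.

The target could therefore be smaller at week eight than at surgery. A shrunken deposit would bind less tracer and look fainter still on PET because of partial-volume losses. Gamma counting would avoid the resolution problem, but weak uptake could still leave you blaming a good tracer for a depleted target, with no second session available. I cannot predict the rate of loss, and the discs might hold up well, but the longer wait takes that risk for a gain you do not need.

I would book week three. I am fairly confident about healing by then and less sure how much mineral will remain, so repeat the micro-CT on the explants after counting, using the original settings, and interpret uptake against the mineral actually present.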